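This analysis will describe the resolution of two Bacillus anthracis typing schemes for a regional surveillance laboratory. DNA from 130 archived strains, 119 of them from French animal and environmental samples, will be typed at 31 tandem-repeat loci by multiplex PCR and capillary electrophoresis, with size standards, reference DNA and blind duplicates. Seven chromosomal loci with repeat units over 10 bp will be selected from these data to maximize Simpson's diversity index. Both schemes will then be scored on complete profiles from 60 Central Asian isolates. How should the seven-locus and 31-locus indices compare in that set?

I start from the fact that the seven loci are a subset of the 31. On the same complete profiles, adding loci can split types but never merge them, so the seven-locus index can only be equal or lower. The question is by how much.

My main concern is that the panel is optimized on a collection that is about 92% French. Bacillus anthracis is highly clonal and geographically structured, so the winning loci will be those that separate the lineages present in France, including the deep split between A and B branches. Central Asian isolates are likely to be dominated by related A-branch lineages, within which several of those loci may be fixed. Scoring both schemes on the same isolates does not cancel this bias, because only the small panel depends on the French selection. Size standards and duplicates cannot correct it either.

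I also notice that requiring chromosomal repeats over 10 bp excludes short-repeat and plasmid loci, several of which vary among close relatives. Some long-repeat loci are highly variable too, so I would not expect resolution to vanish. Still, merging just a few common types would matter: one type containing 30 of the 60 isolates caps the index at about 0.75.

I therefore expect the seven-locus index to be appreciably lower than the 31-locus index, probably with a wider gap than in the French set, although its size depends on the lineages sampled. I would report both indices and genotype counts, resolve seven-locus matches with all 31 loci, and reselect any reduced panel using regional isolates.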